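Why would a culture stop containing what was put into it? I've been reading about mutant hamster cells that lack certain surface sugars and serve as negative controls for binding. Sugar-making cells, of unknown origin, can overrun a stock within weeks, until the control binds just like normal cells.

Then there are plasmids encoding bacterial defences against viruses. Recovered in an ordinary cloning strain, they can come back broken, so harmless changes appear disabling. Possibly the working system hurts that host. I can't claim one mechanism, but in both cases what gets tested may simply be whatever grew best.

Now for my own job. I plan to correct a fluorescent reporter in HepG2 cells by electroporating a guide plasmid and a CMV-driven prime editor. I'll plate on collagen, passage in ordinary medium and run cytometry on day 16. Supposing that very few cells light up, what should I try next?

I too will be examining the winners of a growth contest. Cells that barely felt the pulse could spread like the sugar makers, while those loaded with DNA struggle, as bacteria with intact defences possibly do. I might then reject a perfectly good guide.

With polyethylenimine delivery to HEK293 cells, even a neutral prime edit declines after about 72 hours, probably through delivery toxicity. For electroporated HepG2 I can only suspect this, so I'll count every three days from day 3.

Unlike the defence system, my product may be harmless, so changing hosts isn't my first move. I'll sort positives and negatives, let them recover, and watch a 1:1 mixture for twelve days. If it holds while the original pool falls, I'll try milder delivery, then a selectable piggyBac editor with CAG replacing CMV. If editing is still low after a week of selection, I'll check editor expression before touching the guide.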